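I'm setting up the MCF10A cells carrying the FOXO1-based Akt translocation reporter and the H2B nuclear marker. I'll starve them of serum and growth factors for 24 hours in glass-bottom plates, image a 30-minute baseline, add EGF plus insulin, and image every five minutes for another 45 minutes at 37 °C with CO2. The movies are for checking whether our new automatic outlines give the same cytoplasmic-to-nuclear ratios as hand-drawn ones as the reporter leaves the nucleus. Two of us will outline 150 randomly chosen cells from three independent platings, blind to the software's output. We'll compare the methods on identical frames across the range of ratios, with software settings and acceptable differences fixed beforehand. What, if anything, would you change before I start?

The movies have to supply realistic cells across a useful range of ratios, so that two kinds of outline can be compared on the same pixels. Anything that merely changes Akt activity reaches both methods equally. A day of starvation may alter the response, but it matters here only if the range collapses or the cells become unrepresentative.

I expect starved cells to hold much of the reporter in the nucleus, and EGF plus insulin to drive it out over roughly ten to twenty minutes. Five-minute sampling should therefore catch two or three intermediate frames per cell, and 45 minutes should reach the plateau. Differences in timing among 150 cells will fill the gaps, so faster imaging would add little.

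Could movement separate the nuclear marker from the reporter image? At a micrometre per minute or less, a cell moves only hundredths of a micrometre between channels taken seconds apart, against a nucleus over ten micrometres wide. About sixteen time points should also cause little bleaching at ordinary exposures.

Boundary placement is a larger effect. A half-micrometre error on a five-micrometre nuclear radius changes the area by about twenty percent, and including bright cytoplasm will matter most once the nucleus is dim. Conversely, faint cytoplasm at baseline makes the outer edge hard to find. But those are exactly the disagreements this comparison should expose, and it already spans both extremes. Two blinded people show how much hand outlines themselves differ, while fixed settings and limits prevent tuning toward agreement.

I would start without changing the design, and I am confident it can answer your question for these imaging conditions. When sampling, draw the random cells from the raw images so that any the software misses count as failures. When calculating uncertainty, keep repeated frames grouped by cell, because the same awkward outline can persist through a whole movie and should not count as many independent observations.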